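The job of the S9.6 antibody is to reveal where RNA has paired with DNA. In bacterial extracts it also sticks to leftover double-stranded RNA, so a strong signal can conceal a scarcity of hybrids. Any detector that accepts several things will flatter the one we care about.

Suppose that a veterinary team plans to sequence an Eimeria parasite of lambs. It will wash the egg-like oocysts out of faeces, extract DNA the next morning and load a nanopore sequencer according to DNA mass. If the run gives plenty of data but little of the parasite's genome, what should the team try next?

Mass, too, lumps the wanted with the unwanted. Sheep and bacterial DNA could swell it just as leftover RNA swells the antibody signal, in which case loading more would leave the parasite's share unchanged.

In the chicken parasite E. tenella, five weeks of storage can turn negligible nuclear coverage into roughly forty times as much, probably because stray DNA degrades. Most improvement comes well after the oocysts mature, at little cost in organellar reads.

That makes ageing worth a trial, though unproven for lamb samples. Shake cleaned oocysts in 2% potassium dichromate at about 21°C for around five weeks. Count parasite nuclear copies per nanogram weekly by quantitative PCR, and sequence when the count stops climbing.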